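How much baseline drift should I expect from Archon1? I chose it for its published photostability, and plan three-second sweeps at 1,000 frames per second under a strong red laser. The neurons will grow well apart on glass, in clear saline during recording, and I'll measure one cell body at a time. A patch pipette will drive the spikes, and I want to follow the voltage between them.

**Best answer:** Most people would worry about stimulation light leaking into the recording, but you're stimulating through a pipette.

What catches my eye is that you're using one molecule's reputation to predict a whole recording. That fails when other material supplies much of the light and changes at its own pace. It's probably why Archon1 recordings from lamp-lit brain slices can lose several percent in three seconds: the lamp excites the indicator weakly, and the average includes tissue whose own glow may be fading.

You have no surrounding tissue in your measurement, and your laser excites Archon1 strongly. Single laser-lit cells are exactly where its reputation was earned, so expect very little drift over a sweep. Outline the cell body, take your usual prestimulus baseline, and calculate the fractional change as planned.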